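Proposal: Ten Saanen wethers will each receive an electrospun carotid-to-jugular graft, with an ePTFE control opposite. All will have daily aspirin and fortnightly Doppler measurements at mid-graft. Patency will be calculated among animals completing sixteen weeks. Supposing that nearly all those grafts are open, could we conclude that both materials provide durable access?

Review: Both treatments burden the same vital drainage system, and only animals that withstand this get counted. When an experiment leaves no spare outlet, local failure can remove the whole subject, taking the worst results out of the dataset.

In a goat, either material can narrow the jugular near the anastomosis. With both sides affected, brain edema can require euthanasia by about week four. Your sixteen-week group would then be selected for good outflow, and its high patency would overstate durability. Not every lab sees such losses, so check whether they occur here before drawing that conclusion.

Recalculate patency with every implanted graft included. After any early death, examine the brain and section the venous anastomoses and outflow veins.

Better still, revise the design to one graft per wether, randomizing material and side, and adding animals if patency is to be compared. An intact opposite jugular should preserve drainage, although this safeguard is unproven. Extend the Doppler examination to both outflow veins and do it weekly. Narrowing on both sides endangers the brain and needs prompt veterinary review, even while both grafts remain open.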